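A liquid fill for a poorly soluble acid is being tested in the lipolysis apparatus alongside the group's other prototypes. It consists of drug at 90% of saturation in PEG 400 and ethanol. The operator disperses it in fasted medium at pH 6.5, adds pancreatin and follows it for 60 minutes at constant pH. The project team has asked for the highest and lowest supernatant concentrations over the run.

The ordinary early and final samples suit this fill. A hidden minimum is a concern with heavily loaded medium-chain self-emulsifying formulations, where the onset of digestion can drive drug into a temporary dense oil from which it later returns. PEG 400 and ethanol give lipase nothing to digest, so this fill cannot produce that sequence. Dilution removes its solvent power, and any excess drug should precipitate progressively towards a plateau.

1. Withdraw the first aliquot as soon as the fill has mixed in, because precipitation will have had the least time to proceed.
2. Take the 60-minute aliquot as the expected low, because the concentration should fall or level off with time.
3. Process both promptly under the same centrifuge conditions, since a supersaturated sample can continue to precipitate while it waits.
4. Measure total drug in unspun portions and express each result as 100 × supernatant concentration / total concentration. Allow for added liquid so that dilution is not mistaken for precipitation.

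No special draw is needed just after the pancreatin goes in.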